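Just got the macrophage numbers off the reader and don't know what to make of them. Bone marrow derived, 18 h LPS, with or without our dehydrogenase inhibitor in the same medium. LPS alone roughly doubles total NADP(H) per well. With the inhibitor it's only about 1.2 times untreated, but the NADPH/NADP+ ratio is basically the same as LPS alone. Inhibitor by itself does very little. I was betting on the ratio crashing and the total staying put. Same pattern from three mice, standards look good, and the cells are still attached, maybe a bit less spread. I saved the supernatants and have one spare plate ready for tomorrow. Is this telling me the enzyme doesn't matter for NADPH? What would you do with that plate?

No, the enzyme could still matter. A smaller pool at the same ratio means about 40% less NADPH per well than with LPS alone, and a resting ratio can hold despite reduced capacity to regenerate it.

My first bet is that the inhibitor blunts LPS activation, so the cells grow less and never expand the pool. The reduced spreading fits that. Next is fewer viable cells, since attachment doesn't prove health. The third possibility is a specific effect on NADP synthesis, through NAD supply or NAD kinase, which prolonged methotrexate, for example, can inhibit. If 18 h with your compound stops the extra NADP+ forming, there is less to reduce, which could hide the enzyme's contribution.

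Run LDH, TNF or IL-6, and nitrite on the supernatants, with inhibitor in medium as an interference control. Raised LDH points to toxicity, while lower cytokines without it suggest weaker activation. Nitrite falling alone could reflect NADPH limitation, because iNOS consumes it.

Tomorrow, repeat the four conditions and add a fifth with the full 18 h of LPS but inhibitor for only the last hour, so the pool expands before you block the enzyme. That timing is a starting guess for your compound. Measure NADP(H), with protein and nuclear counts in matched wells. If normalising removes the difference, it reflects cell size or number. If it persists with normal cytokines, measure NAD(H) next.

Wells permitting, challenge the LPS groups with about 100 µM diamide for 10 to 15 minutes before extraction. A deeper fall in the ratio after brief inhibition would be good evidence that the enzyme supplies NADPH under demand. Spike inhibitor into a standard too, since it could inhibit the kit's cycling dehydrogenase.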